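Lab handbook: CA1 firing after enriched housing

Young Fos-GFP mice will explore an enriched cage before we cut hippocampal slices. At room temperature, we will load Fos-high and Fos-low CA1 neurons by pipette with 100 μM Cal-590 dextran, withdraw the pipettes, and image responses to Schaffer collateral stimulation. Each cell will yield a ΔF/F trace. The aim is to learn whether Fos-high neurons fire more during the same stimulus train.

Calibrate each group before comparing firing. In this preparation, Fos-high cells give a smaller peak ΔF/F for a given spike count, so a common scale risks undercounting them. Adding cells will not remove the bias.

1. Patch and image neighbouring cells of both groups in several mice. Match the experiment's temperature, dye, optics and time after induction, since the calibration applies only to the conditions tested.
2. Evoke 1, 3, 5, 7 and 9 spikes at 50 Hz with 4-ms current pulses. Count the recorded spikes, because a pulse can fail.
3. Compare peak and integrated ΔF/F per spike. Do not rely on decay times, which are similar even when peaks differ.
4. Run the traces through our pipeline at experimental noise levels and compare the fraction of spikes recovered. Weaker responses can fall below threshold.
5. If the groups agree within narrow confidence intervals, keep shared settings for those conditions and that time point. Wide intervals do not show agreement.
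6. If they differ, calculate g = Fos-high integrated signal per spike ÷ Fos-low integrated signal per spike. Estimate the firing ratio by dividing the experiment's high-to-low ratio of integrated ΔF/F per second by g. This is a first remedy to try and has not been established. It assumes roughly linear responses and an unchanged g during the experiment.
7. Propagate uncertainty across mice. Give a range if g depends on spike count, as no single factor then fits every burst.

Why are the peaks smaller? Less calcium might enter with each spike. Alternatively, a brighter baseline, perhaps from higher resting calcium, might reduce ΔF/F despite equal entry. Both are conjectures, and these steps cannot distinguish them. The procedure is the same either way.

Base any firing claim on this calibration or on electrical spike counts. Without either, report fluorescence only.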